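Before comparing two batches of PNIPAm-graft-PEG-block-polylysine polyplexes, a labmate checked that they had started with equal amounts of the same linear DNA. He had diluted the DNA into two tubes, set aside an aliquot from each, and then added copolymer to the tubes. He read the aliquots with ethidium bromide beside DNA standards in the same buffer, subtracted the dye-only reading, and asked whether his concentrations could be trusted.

The aliquots were taken before the copolymer went in. This material can dim ethidium by roughly a quarter, so wells containing it need a DNA-free blank at the same polymer concentration. His wells contain none, which makes dye in buffer their true background. He was right to subtract that one value from standards and aliquots alike. Provided the readings lie within the linear range, he can take the concentrations from the standard curve, multiply by any dilution factor, and compare the two batches.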